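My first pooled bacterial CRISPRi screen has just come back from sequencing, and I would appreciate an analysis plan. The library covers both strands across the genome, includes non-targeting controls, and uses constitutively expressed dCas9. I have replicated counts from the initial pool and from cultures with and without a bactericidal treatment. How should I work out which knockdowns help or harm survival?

Split your guides by strand first. Strong coding-strand guides against ribosomal and other highly dosage-sensitive genes usually vanish before treatment. Their template-strand guides persist as partial loss-of-function alleles, so discarding them hides hits, and treating them as controls distorts the null.

From frequencies, calculate log2(untreated/initial) for growth and log2(treated/untreated) for response. Use coding-strand guides wherever at least two have untreated counts high enough for replicates to agree. For essential genes that have lost them, report labeled template-strand scores, regarding flat ones as inconclusive. With non-targeting guides as the null, calculate Z = (gene mean − null mean)/null standard deviation, and apply Mann-Whitney tests corrected for multiple testing.

Then graph the template-strand guides by function. Expect ribosomal genes to move toward tolerance as a group while most other genes stay put. This is a working prediction, since direct evidence comes from antibiotics in a single species.

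Look for a modest growth cost as evidence of knockdown. Because slow growth can itself inflate enrichment, confirm survival by colony counts, using inducible knockdowns at about 50–90% of unstressed control fitness.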